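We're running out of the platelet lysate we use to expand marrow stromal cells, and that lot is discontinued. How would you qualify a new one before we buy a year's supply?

I'd test two or three candidate lots side by side with your current one, on your own stromal cells, and buy on function as well as growth. Set aside enough old lysate for that comparison now, and freeze plenty of early-passage cells. Ask suppliers for samples and to hold the quantity you need for the duration of testing.

Choose lots pooled from many donors and processed like your old one. Check the certificate for sterility, mycoplasma, endotoxin and viral screening, and ask about pathogen reduction and heparin. Conventional lysate needs about 2 U/mL heparin to prevent gelling, while fibrinogen-depleted products generally don't.

Thaw passage 1 or 2 cells from three donors, or at least two, and split each across all lots at your usual concentration, typically 5 to 10%. Seed triplicates at about 1,000 to 2,000 cells per cm² and carry them for three passages, because carryover can flatter a poor lot in the first. Record population doublings, viability and morphology. Also plate 100 to 200 cells per 10 cm dish and count colonies at 10 to 14 days, as low density exposes weak lots.

Set your criteria beforehand. I'd accept doubling time and colony formation within about 20% of the old lot, viability above 90%, and no increase in large, flat cells. Confirm CD73, CD90 and CD105 on at least 95% of cells, with CD45 and CD34 negative, although even mediocre lots usually pass that.

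Then put the best lot through the assay you depend on, such as hematopoietic support or differentiation. If you make ossicles, test those in vivo, allowing 8 to 10 weeks, since mineralization in a dish predicts them poorly. If nothing passes, adjust the concentration or try another supplier before considering FBS, which changes the cells more.

Buy about 25% extra, store it at minus 80°C in single-use aliquots, and switch between experiments so that lot never gets confounded with treatment.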